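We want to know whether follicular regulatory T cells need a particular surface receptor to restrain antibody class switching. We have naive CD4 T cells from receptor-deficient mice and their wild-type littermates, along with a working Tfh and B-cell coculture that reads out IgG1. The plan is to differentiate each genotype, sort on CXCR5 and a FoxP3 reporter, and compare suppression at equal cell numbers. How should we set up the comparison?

The IgG1 signal reflects whatever was sorted, so work backwards. Suppressors that are losing FoxP3 could make both genotypes look weak and conceal a difference.

Each cell needs FoxP3 and CXCR5 together. TGF-β supplies both when present from activation. FoxP3 also needs some IL-2, while abundant IL-2 represses CXCR5, and the cells' own secretion satisfies both constraints. It follows that the familiar follicular additives are unnecessary. They also do harm, because anti-IL-2 and IL-6 plus IL-21 erode culture-induced FoxP3.

Therefore, plate 4×10⁴ naive cells per 200 µL on anti-CD3 and anti-CD28, coated at 2 µg/mL each. Immediately add only TGF-β, anti-IFN-γ and anti-IL-4, titrating from 5 ng/mL for the cytokine and 10 µg/mL per antibody. Sort after 3.5 uninterrupted days. Budget for about 40% double-positives in wild type, but check each genotype, as this estimate rests on one laboratory's experience.

A reporter can outlast FoxP3 protein, so stain an aliquot intracellularly. Then add equal numbers to the cocultures and compare IgG1 switching against wells without suppressors.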